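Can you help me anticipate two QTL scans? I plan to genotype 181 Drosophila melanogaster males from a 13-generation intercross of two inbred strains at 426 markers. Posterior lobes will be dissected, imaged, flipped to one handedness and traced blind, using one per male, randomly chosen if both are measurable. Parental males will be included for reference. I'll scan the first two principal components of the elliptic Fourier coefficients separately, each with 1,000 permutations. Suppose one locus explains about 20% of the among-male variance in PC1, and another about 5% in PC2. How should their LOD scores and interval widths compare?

The signal passes from a male's genotype to two lobes, then to one outline and finally to a PC score. Choosing one lobe leaves behind the other's developmental asymmetry and tracing error. Could that choice determine which loci appear? It would require side differences comparable to the differences among males, or strongly side-specific genetic effects, and both are unlikely for these paired structures. Flipping removes handedness, and random choice keeps side independent of genotype. The remaining noise is already included in the stated 20% and 5%, provided these refer to measured scores.

The PCA then leaves some shape variation in unscanned components, but PC2's smaller total variance carries no further penalty, since LOD depends on the fraction explained within each trait. Using LOD ≈ −(n/2) log10(1 − R²), 181 males give about 8.8 for the first locus and 2.0 for the second. The 426 markers, roughly one per 300 kb, should lose little of this information.

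At the final step, those scores meet a permutation threshold, probably near 4. Unequal relatedness after 13 generations can make unrestricted permutations too lenient, so a kinship adjustment is sensible if families are uneven. A modest threshold shift would not alter the contrast between these loci.

The PC1 locus should therefore give a clear peak near LOD 9, with sampling variation of roughly three units, while the PC2 locus should give about 2 to 2.5 and reach significance only around one time in five or six. Interval width scales roughly inversely with signal strength, so the PC2 interval should be at least four times wider. Rough expectations are several centimorgans on the standard map for PC1 and tens for PC2, whose interval may be effectively unbounded. Either will span more DNA near a centromere. If the PC2 peak does reach significance, its effect will probably be overstated and its interval deceptively narrow.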